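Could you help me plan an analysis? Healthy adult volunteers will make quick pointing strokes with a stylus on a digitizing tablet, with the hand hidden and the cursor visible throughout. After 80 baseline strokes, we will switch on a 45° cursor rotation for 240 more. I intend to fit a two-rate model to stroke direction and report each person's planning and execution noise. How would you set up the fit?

Let fast planning variance change across strokes as s² + κ²(m² + P). Fit κ and the shared planning variance s², computing the fast state's mean m and variance P from the model and schedule alone. Variability climbs during this task, which constant noise misses, although it handles learning rates adequately. Group-mean lag-one autocovariance also climbs at abrupt onset, favoring planning over execution noise. Whether the fast state or error drives this is unsettled. Plot both residual measures in 21-trial windows, averaged across volunteers. If both climb, use varying planning noise and try each driver.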